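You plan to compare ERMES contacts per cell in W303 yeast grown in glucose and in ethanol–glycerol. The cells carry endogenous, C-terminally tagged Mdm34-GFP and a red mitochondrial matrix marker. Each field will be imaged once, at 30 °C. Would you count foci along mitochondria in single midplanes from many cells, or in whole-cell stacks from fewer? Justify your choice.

Model answer. Photobleaching is the usual objection to stacks, but it matters little when each field is imaged only once.

Both options treat a subunit's puncta as whole tethers. Such a proxy overcounts if the protein also gathers elsewhere and nothing independent reveals its location. This happens with tagged Mmm1, the ER-anchored subunit, which forms foci without mitochondria or partners in about a quarter of cells. Here, however, the reporter is Mdm34, viewed against mitochondria, which is the recommended combination. Ordinary counting is sound.

Choose stacks, because a midplane misses foci above and below it. Use 0.2–0.3 µm steps and count the foci along the mitochondria, expecting five or six per cell in glucose and about nine in ethanol–glycerol.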